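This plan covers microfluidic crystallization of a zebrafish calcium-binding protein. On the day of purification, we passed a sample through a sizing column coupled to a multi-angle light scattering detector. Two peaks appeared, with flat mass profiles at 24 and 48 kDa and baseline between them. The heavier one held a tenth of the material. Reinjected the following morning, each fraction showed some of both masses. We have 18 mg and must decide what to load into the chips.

The return to baseline between two species that regenerate each other shows that exchange is slow compared with the run. Fresh fractions are therefore different samples, and possibly only one will crystallize. Merging or storing them would erase that difference. The initial ratio may also be far from equilibrium, and the dimer could dominate within days.

We will hold 8 mg at 4 °C and several mg/mL, since dilution favours monomer. The rest will be fractionated and loaded at once, with each peak in its own chips.

Identical injections of the held portion will run daily for at least three days. When dimer area / (monomer area + dimer area) levels off, we will separate it, omit the valley, concentrate and load immediately. Both species will get identical screens at equal mg/mL and temperature. Surplus will be flash-frozen promptly.

We will abandon ageing if the ratio never moves, aggregates grow or recovery drops. Support for this approach comes from one protein, so our own time course and paired screens will guide later loading.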